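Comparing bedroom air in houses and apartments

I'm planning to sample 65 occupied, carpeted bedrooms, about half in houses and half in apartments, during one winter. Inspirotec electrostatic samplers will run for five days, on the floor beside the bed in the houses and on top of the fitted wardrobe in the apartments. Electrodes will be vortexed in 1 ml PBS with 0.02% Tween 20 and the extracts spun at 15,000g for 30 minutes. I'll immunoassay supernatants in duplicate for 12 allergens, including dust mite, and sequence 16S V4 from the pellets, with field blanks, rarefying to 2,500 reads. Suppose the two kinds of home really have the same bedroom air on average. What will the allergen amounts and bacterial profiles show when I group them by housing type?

Sampler height changes with housing type: every house is sampled at the carpet and every apartment roughly two metres above it. That would matter little for fine particles that mix throughout a room. However, much mite allergen and many bacteria travel on coarse particles raised by footsteps and bedding. A 20-micrometre particle settles at roughly a centimetre per second, so it falls out within minutes, and far fewer reach a wardrobe top than a sampler beside the bed.

The houses will therefore probably appear to have more allergen, especially dust mite, with smaller differences for allergens such as cat that travel partly on fine particles. Their bacterial profiles should look more like carpet and bedding dust, and the groups may well separate despite having equivalent air. The size of these differences is hard to predict.

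Five-day runs and 65 bedrooms will not average away a consistent bias, and neither blanks nor rarefaction will remove it. You also cannot adjust statistically for height when it coincides completely with housing type. Put every sampler on a stand at the same height and distance from the bed.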